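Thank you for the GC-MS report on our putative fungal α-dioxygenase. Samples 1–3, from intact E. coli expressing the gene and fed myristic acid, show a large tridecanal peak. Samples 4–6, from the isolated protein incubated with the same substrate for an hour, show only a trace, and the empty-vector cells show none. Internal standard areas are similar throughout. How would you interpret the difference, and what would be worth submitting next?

The results strongly support α-dioxygenase activity, with most of it lost on isolation or suppressed in the assay. Tridecanal is the expected product when 2-hydroperoxymyristic acid decarboxylates, the empty vector ties it to your gene, and the steady internal standard argues against an extraction problem.

Heme loss is the likeliest cause, followed by unsuitable assay conditions, such as an inhibitory buffer, poorly dispersed substrate or too little activating peroxide. The cells may also simply have contained more enzyme. Check for a Soret band near 410 nm, then submit these in triplicate, matching enzyme amounts by gel or blot:

- Run fresh whole lysate and its soluble fraction to show whether activity survives lysis and stays in solution.
- Compare purified protein with and without one to two equivalents of hemin, preincubated for 30 minutes on ice. Recovery would implicate heme loss.
- If your buffer contains phosphate, PIPES, HEPES or MOPS, compare it with 0.1 M Tris-HCl at matched pH, between 7 and 8. Those buffers inhibit some isolated α-dioxygenases, though yours may differ, and intact cells probably shield the enzyme.
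- Test purified protein with 0.1% Triton X-100, and separately with empty-vector lysate, to check dispersion and missing cellular factors. Please flag samples containing detergent.
- Include boiled enzyme and hemin alone as blanks, plus intact cells as the positive control.

Use sealed glass vials and extract promptly. Also request silylation of a portion to look for 2-hydroxymyristic acid and remaining substrate, especially if your buffer contains a reductant, which can divert the hydroperoxide away from aldehyde and make active enzyme look dead.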